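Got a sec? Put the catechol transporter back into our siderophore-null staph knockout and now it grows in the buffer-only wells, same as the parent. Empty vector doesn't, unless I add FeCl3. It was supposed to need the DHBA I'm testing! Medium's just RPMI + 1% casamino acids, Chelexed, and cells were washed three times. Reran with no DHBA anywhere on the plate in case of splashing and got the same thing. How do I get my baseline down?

My best bet is a catechol-like contaminant in the casamino acids, since growth tracks the transporter and Chelex removes metals but can leave their ligands.

Run complemented and empty-vector strains with and without DHBA, keeping FeCl3 controls, in:

1. Plain RPMI, adding purified amino acids if growth is poor even with iron. If the baseline drops and DHBA rescues, switch to this.
2. RPMI with 0.1% casamino acids, or another lot, though either may still supply the ligand.
3. Your current medium with 0.05 to 0.2% heat-inactivated horse serum, or 0, 1, 3 and 10 µM apotransferrin (keep bicarbonate present), to withhold iron. Use the lowest dose that flattens the blanks but lets a known catechol (50 to 200 µM norepinephrine) rescue only the complemented strain. Retitrate for each lot.

If background persists, preculture without iron or DHBA and inoculate at OD 0.001 to dilute stored iron. Make DHBA fresh, because it oxidises.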